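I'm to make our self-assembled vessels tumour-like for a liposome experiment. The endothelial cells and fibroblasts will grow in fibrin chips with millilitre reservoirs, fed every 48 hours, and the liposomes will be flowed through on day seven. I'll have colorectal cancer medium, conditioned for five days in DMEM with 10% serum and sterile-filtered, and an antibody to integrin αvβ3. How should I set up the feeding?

Stray cancer cells colonising the gel would be the usual fear, but filtering removes them. What I haven't settled is how hard to drive a structure that must still work afterwards. Forcing a process also feeds whatever competes with it, so useful output often peaks partway up. Analysts measuring fluorine need a hot furnace to form gallium fluoride, yet further heat mostly strengthens interference.

My heat is the share of conditioned medium. If I chose it by integrin staining, I'd be drawn to half or more, because the marker keeps rising. But conditioned vessels go on sprouting and widening, and at those doses they perfuse unreliably. My liposomes might never get in.

So I'll start at one-third, a limit that rests on qualitative evidence from one line. The chips get complete medium for 24 hours, then no supplemental VEGF or FGF. From 48 hours, I'll mix 1 mL conditioned medium with 2 mL fresh, the latter carrying the other supplements at 1.5 times normal strength. I'll also pilot keeping both factors, which suits unconditioned networks in some labs. The winner must alter vessel shape and still pass 70 kDa dextran on day seven.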